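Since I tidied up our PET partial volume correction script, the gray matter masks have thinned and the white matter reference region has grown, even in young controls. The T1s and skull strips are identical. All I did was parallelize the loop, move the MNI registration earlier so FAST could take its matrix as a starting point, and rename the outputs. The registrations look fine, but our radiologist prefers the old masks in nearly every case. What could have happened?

The likely culprit is giving FAST that matrix. The -a option switches initialization to MNI tissue priors, which can label too much white matter and too little gray, even in well-registered young brains.

1. Rerun one subject serially without -a (or -P). If the old masks return, leave it out, since FAST doesn't need registration.

2. If you want priors, build age-matched ones from prior-free segmentations, since averaging the thinned masks would preserve their bias. Apply them with -a, -A and -P, and check against manual labels. FAST expects template-to-T1, so invert a T1-to-template matrix with convert_xfm -inverse.

3. If the masks still differ, check the renaming: pve_1 is gray and pve_2 is white, and thresholded partial volume maps differ from hard segmentations.

Confirm that the parallel run matches, in case jobs share temporary filenames. Then regenerate the affected PET results, because gray matter in the reference region biases every ratio.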